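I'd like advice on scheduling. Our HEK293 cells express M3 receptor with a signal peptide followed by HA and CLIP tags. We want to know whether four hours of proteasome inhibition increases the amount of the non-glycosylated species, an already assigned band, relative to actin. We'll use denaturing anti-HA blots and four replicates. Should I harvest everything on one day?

The schedule matters only if your antibody suits the question. A detector that favours one variant understates a mixed total, much as phloroglucinol can barely stain lignified anthers, probably because their lignin differs in composition. Anti-HA can indeed miss this receptor's predominant mature, N-glycosylated form, which is why totals call for anti-SNAP/CLIP and the sum of tunicamycin-assigned bands.

To mislead you, though, the unseen form would have to enter your calculation. You want only the non-glycosylated species, which anti-HA detects.

Keep the antibody, and run four independent inductions on separate days, each with paired inhibitor and vehicle wells. Load each pair side by side, and analyse the paired values of non-glycosylated receptor divided by actin.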